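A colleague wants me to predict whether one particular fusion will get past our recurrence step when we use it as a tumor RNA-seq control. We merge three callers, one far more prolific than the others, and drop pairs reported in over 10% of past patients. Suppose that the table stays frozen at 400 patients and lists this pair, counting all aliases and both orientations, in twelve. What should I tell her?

This table accepts anyone's word, and counts of that sort swell with the mistakes of their least careful contributor. One noisy caller can make a true fusion seem common enough to throw away. Some of these twelve may well be its inventions.

To do harm, though, the inflation has to carry the pair across the cutoff. Twelve of 400 is 3%, with every false report already included. Patients in whom several callers agree are a subset of those in whom any caller speaks, so recounting by agreement could only hold that figure steady or lower it. Either way the decision is the same.

I'll use the table as it stands and tell her that, if the fusion is called, the recurrence step will let it through.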